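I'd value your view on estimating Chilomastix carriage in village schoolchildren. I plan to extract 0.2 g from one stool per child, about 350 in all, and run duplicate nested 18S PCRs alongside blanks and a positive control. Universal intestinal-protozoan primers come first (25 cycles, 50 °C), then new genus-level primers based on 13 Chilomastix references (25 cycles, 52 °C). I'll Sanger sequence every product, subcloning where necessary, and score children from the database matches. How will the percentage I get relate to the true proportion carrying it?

Let me take the errors in each direction. Could the figure be inflated? New primers annealing at 52 °C might well amplify a relative such as Retortamonas. But that would only become a false positive if you scored bands, and you are sequencing every product and subcloning mixtures. The 18S sequences of these genera differ enough that a stray product should be recognised and excluded. Your blanks watch for the carry-over that nested PCR invites.

Misses are harder to avoid. Shedding varies from day to day, and 0.2 g of one stool can miss a light infection. Tough cysts, inhibitors and lineages that mismatch either primer pair can lose a few more. Duplicate PCRs help with scarce template, but cannot recover DNA that never reached the extract.

With about 350 children, sampling error adds roughly three percentage points either way if carriage is near 10%. Apart from that, your percentage will count real carriers and probably fall somewhat below the true proportion, so report it as a minimum estimate.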